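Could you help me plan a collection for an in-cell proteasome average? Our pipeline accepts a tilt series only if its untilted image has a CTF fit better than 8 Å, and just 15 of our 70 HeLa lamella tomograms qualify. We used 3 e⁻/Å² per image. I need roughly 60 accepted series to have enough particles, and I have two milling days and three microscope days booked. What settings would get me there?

Most people would first increase the exposure, but from roughly 1 to 9 e⁻/Å² that improves the confidence score while hardly moving the untilted fit limit. Your acceptance rate more likely depends on lamella thickness.

Before milling, measure local thickness in all 70 tomograms and plot fitted resolution against it, using the views perpendicular to each lamella. Read off the thickness giving 8 Å, and spend your milling days reaching it. Keep your present dose. Because the trend is correlational, check that the first thinner areas pass more often before filling the queue.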